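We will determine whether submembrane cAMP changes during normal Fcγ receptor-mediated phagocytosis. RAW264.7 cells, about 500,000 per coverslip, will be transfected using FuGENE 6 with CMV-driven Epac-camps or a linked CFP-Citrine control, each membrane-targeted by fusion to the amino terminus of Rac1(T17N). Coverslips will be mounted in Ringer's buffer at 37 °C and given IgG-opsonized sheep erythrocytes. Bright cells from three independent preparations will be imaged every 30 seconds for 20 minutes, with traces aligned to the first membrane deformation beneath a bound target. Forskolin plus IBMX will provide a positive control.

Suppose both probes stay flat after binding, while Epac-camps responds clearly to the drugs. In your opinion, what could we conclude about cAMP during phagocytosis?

Flat traces from a sensor that responds to forskolin plus IBMX would seem to show that submembrane cAMP does not change detectably during phagocytosis. That reading requires the imaged cells to be phagocytosing normally.

The targeting partner makes this unlikely. Rac1(T17N) is a dominant-negative mutant that ties up the exchange factors needed to activate endogenous Rac, which drives actin assembly in Fcγ receptor-mediated engulfment. CMV-driven expression and selection of bright cells will favour the strongest inhibition. These cells can still bind erythrocytes and deform slightly beneath them, so traces can be aligned even when no cup closes. The control probe carries the same inhibitor, and the drugs raise cAMP regardless of engulfment, so neither reveals the failure.

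The result would therefore show only that cAMP did not change detectably after target binding in Rac-inhibited cells, most of which probably stalled. It cannot answer the question about normal phagocytosis. Retarget both probes with an inert membrane anchor, confirm uptake comparable to untransfected neighbours, and analyse events that reach closure.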